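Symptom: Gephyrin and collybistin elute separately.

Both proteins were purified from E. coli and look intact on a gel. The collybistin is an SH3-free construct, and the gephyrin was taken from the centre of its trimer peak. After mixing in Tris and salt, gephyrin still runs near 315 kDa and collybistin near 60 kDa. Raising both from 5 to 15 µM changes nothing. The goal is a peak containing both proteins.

Likely cause: Isolated trimers do not form a column-stable complex in plain buffer, probably because their E domains dimerize poorly. Deleting the SH3 domain does not overcome this.

Remedy: Change the gephyrin pool first, then add lipid.

1. Recover the preparative fractions near 1.2 MDa, which are easily mistaken for aggregate, and pool them separately.
2. Dissolve dried Folch fraction I brain lipids in buffer containing 1% dodecyl maltoside (DDM).
3. Set up each gephyrin pool with collybistin, both with and without lipid, at about 17 µM per component. Chill on ice for 30 minutes and spin.
4. Use Superose 6 with reducing Tris buffer at pH 7.5 and 150 mM NaCl. Include 0.01% DDM for lipid samples.

Look for both proteins in the void, apparently above 5 MDa. Trimers with lipid should yield roughly as much as higher oligomers without it, while higher oligomers with lipid yield most.

Checks: Inject each protein alone with micelles, since lipid itself shifts collybistin. Retained receptor-loop binding argues that the early pool is not denatured. Few conditions have been explored, so verify the outcome with a fresh batch.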